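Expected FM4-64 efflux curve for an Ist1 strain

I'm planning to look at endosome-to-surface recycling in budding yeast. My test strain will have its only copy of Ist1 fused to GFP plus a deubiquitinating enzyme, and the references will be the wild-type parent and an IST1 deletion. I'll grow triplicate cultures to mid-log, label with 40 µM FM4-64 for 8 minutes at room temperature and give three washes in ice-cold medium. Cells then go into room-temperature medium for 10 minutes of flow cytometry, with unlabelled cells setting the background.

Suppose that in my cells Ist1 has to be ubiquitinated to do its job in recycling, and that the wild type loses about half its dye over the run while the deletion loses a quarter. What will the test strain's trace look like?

The tethered deubiquitinase should keep stripping ubiquitin from Ist1, and there is no unfused copy to compensate. A bulky fusion could also impair Ist1 by itself, but that would push the trace the same way, so it doesn't alter the prediction. It matters only when attributing the defect to ubiquitin loss, for which you would need a catalytically dead version of the fusion to recycle normally.

Expect a shallow decline on or near the deletion curve, with roughly 75% of the starting fluorescence left at 10 minutes, against 50% in wild type. Incomplete deubiquitination would shift it somewhat towards wild type. It won't be flat, because some efflux continues without Ist1.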